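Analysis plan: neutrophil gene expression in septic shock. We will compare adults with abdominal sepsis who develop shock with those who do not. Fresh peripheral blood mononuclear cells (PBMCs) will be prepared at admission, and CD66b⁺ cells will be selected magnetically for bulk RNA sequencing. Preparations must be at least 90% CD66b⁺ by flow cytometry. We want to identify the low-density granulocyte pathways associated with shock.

The purity threshold cannot establish granulocyte content, because in sepsis CD66b-low monocytic cells can bind the beads and count as positive.

Every sample will therefore be stained before and after selection for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Using fluorescence-minus-one controls and a scatter gate that includes monocytes, we will plot CD66b against CD14 on live singlets. We will report each patient's percentages of CD66b-high CD14⁻ granulocytic and CD66b-low CD14⁺ monocytic cells, with CD15 as supporting evidence only. How often this mixture occurs is not established.

Monocytic RNA share will be estimated as fr/(fr + 1 − f), where f is the monocytic cell fraction and r is RNA yield per cell relative to granulocytes. Assuming r = 5, a tenth of the cells would supply about a third of the RNA. We will test whether VCAN and CSF1R track f, and whether shock-associated differences survive adjustment for f.

Results will be attributed to "CD66b⁺ cells enriched from PBMCs." Granulocyte-specific claims will require confirmation in sorted CD66b-high CD14⁻ cells.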